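A binding assay counts available sites, which may be far fewer than the molecules present. An abundant HIV envelope protein can barely stain when a sugar chain shields the place where the antibody binds. It looks poorly expressed until antibodies directed elsewhere are used.

Similarly, proteins with a lipid anchor normally partition into detergent, but aggregated ones partly stay in water, probably because the lipid is buried. Unfolding them first reveals the anchor. In both cases, inaccessibility passes for absence.

Worked case.

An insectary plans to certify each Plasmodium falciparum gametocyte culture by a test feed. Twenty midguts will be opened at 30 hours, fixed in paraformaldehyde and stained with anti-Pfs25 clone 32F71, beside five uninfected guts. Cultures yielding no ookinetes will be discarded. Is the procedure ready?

It is not safe to rest a rejection on one chemically treated site, since altered sites go uncounted. Fixative corresponds to the sugar or aggregation, and good cultures would be discarded. Clone 32F71 apparently misses paraformaldehyde-fixed ookinetes, probably through epitope alteration, which uninfected controls cannot expose.

Unlike the buried anchor, this site has no established rescue, so omit the aldehyde. Stain intact, unfixed guts at 56–62 hours in detergent-free PBS, and image early oocysts promptly within containment. For an earlier check of ookinete formation alone, stain air-dried bloodmeal smears after two minutes in ice-cold acetone.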